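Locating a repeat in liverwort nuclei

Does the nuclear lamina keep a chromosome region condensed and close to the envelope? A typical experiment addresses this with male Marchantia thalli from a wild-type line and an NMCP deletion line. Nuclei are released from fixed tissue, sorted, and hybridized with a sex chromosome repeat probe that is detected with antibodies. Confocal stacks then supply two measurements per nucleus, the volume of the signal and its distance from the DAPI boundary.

The formaldehyde concentration can decide whether the mutant gives any signal at all. A level that works in wild type may leave the mutant blank, and high copy number is no safeguard. Crosslinks may obstruct denaturation or probe entry, although this is untested.

Begin with 0.1% for both lines, conventionally for 30 minutes under vacuum. Stock volume equals final volume × target concentration / stock concentration, so 40 mL requires 250 µL of 16% stock. Fix parallel samples of each line at 0.3% and 1%, keeping time and temperature constant. Select a single level at which both retain intact outlines and show high, comparable detection. Verify that the wild-type locus remains compact and peripheral, and compare nuclear size and shape before and after hybridization to look for damage peculiar to the mutant.

Measure only identically fixed samples and state their detection rates. Include faint signals, which may belong to the most altered nuclei.

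The 0.1% figure rests on qualitative evidence from one Marchantia repeat. Other loci need their own pilot, and the figure does not apply to protein immunostaining.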